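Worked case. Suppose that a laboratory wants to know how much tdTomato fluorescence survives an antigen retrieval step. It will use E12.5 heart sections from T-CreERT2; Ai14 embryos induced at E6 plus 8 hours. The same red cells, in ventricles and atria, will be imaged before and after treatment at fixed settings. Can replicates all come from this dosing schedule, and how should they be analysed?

One pulse is here marking tissues whose founders express a driver at different moments. If its strength changes while the drug persists, coverage can be unequal. Indeed, this schedule labels atria about three times as completely as ventricles, probably because the later progenitors contain more Cre. Anyone using coverage to infer lineage size or order of origin would be misled.

The quantity wanted, however, is the ratio of two readings from a cell that is already red. Recombination efficiency determines how many such cells are available, and enters neither reading. Even the ventricles, at roughly 30% coverage, offer plenty.

The single schedule is therefore adequate. Subtract background, divide each cell's final intensity by its initial intensity, and average within each heart, using hearts processed in independent retrieval runs as replicates.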